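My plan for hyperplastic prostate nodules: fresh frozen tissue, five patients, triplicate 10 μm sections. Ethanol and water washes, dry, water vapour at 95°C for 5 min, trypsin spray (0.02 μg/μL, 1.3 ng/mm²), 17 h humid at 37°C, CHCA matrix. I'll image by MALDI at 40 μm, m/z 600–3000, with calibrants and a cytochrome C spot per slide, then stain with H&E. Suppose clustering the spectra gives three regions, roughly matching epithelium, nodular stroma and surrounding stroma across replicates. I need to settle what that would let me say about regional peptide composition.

I first wonder whether that is enough trypsin. A square millimetre of a 10 μm section holds roughly 1 μg of protein, so the enzyme-to-protein ratio is around 1:1000. That is lean for a solution digest, but the proteins are heat-denatured, digestion lasts 17 hours, and imaging needs only a reproducible yield from abundant proteins. Less trypsin also means fewer autolysis peaks. I'd expect some missed cleavages, but digestion poor enough to spoil the images would hardly recover the same anatomy across replicates. The cytochrome C spot will check enzyme activity, though not completeness within tissue.

Next I consider whether epithelium and collagen-rich stroma release and ionise peptides differently. They probably do, enough to distort fold changes. But these compartments differ substantially in keratins, muscle proteins and collagens, so I doubt that response differences alone would create the pattern.

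I would therefore conclude that epithelium, nodular stroma and surrounding stroma have distinct, reproducible tryptic peptide profiles in these five patients, and report the m/z features that consistently distinguish them. Rough agreement with H&E is reasonable because 40 μm pixels mix cells at boundaries. I'd describe the differences as relative signal intensities and use MS/MS before naming the peptides or their parent proteins.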